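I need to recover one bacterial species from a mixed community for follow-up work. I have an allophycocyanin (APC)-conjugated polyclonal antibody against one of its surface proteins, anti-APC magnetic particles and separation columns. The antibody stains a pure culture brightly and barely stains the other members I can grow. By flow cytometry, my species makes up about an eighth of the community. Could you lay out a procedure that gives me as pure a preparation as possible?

The usual approach is to label, add beads and load the column, trusting the antibody to deliver purity. However, other species can stick to the target cells and be captured with them, however specific the antibody is. Column washes leave them attached. Release them with a brief trypsin digestion between bead binding and loading, which can leave both fluorescence and magnetic capture intact.

1. Label with your antibody for 15 minutes at room temperature, then wash at 13,000 × g for 5 minutes.
2. Resuspend in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Add 10 µL anti-APC particles and incubate for 15 minutes at 4 °C.
3. Wash in separation buffer with the same spin. Remove all the supernatant, since leftover serum inhibits trypsin.
4. Resuspend in about 500 µL of 0.25% trypsin-EDTA and incubate for 15 minutes at 37 °C.
5. Load a conditioned column in the magnet, save the flow-through, and wash three times with separation buffer.
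6. Take the column off the magnet and elute in 500 µL buffer.

Experience with this treatment is narrow. Your antigen may be trypsin-sensitive, and performance with rare targets is unknown. On your first run, therefore, split one labelled sample and digest only half. Examine both eluates and flow-throughs by cytometry, and confirm surface labelling under the microscope. Set gates with pure cultures, because polyclonal antibodies can dimly stain other species. You want fewer non-fluorescent events in the treated eluate with no loss of target. If recovery falls, digest for less time.

Finally, plate and sequence the eluate. The cytometer scores a labelled cell and its attached neighbours as one positive event, so it can overstate purity.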